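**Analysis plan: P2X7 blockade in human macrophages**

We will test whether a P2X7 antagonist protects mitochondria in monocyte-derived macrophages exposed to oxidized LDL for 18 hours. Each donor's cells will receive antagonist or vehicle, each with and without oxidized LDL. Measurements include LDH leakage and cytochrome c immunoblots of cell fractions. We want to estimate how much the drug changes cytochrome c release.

**Primary outcome.** We will define m as mitochondrial cytochrome c divided by VDAC, once VDAC is shown to be stable. Each arm's loss will be L = 100 × (1 − m_exposed/m_unexposed), so antagonist alone is the baseline for the drug arm. We will report L(vehicle) − L(antagonist) in percentage points, with a confidence interval across donors.

**Rationale.** Limited evidence suggests that amyloid-treated microglia shed released cytochrome c in microvesicles whose loading requires P2X7. If macrophages behave similarly, blockade would trap the protein in the cytosol, and a protective drug could look useless or harmful there.

**Export check.** Whatever the LDH values, every medium will be cleared at 800 × g and spun at 10,000 × g. We will probe the vesicle pellet for cytochrome c, since total protein does not reveal cargo, and for mitochondrial contamination.

**Decision rules.** If cytosolic and vesicular gains cannot explain L at equal cell equivalents, we will assay the leftover medium and report net depletion. The cytosolic share of cellular cytochrome c will be acceptable only if extracellular amounts are negligible in all four conditions.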